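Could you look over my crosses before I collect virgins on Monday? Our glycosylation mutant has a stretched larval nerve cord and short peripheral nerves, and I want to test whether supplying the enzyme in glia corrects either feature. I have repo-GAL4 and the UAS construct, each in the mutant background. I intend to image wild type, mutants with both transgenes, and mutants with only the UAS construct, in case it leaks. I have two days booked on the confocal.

Add a cross giving homozygous mutants with one repo-GAL4 copy and no rescue construct, and give it priority over the UAS-only group. This driver is a lethal insertion in the glial gene repo and can itself lengthen mutant cords and shorten their nerves. Your leak control lacks it, so considerable rescue could look like no change.

Use the same driver chromosome and reporter in the driver-only and rescue larvae. For each measurement, judge rescue by the difference between those two means, with its confidence interval. Use wild type to show how much defect remains.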